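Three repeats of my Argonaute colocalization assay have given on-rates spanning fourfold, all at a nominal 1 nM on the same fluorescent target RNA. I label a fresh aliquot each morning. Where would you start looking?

I'd start with the daily labeling, because your nominal 1 nM is probably a different concentration of active, fluorescent Argonaute each time. Recovery, labeling efficiency and guide loading all feed directly into the apparent on-rate. If dwell times agree across your three runs, concentration is the likely culprit.

Label one large batch, remove free dye, and freeze single-use aliquots. Measure the labeled fraction, then find the active concentration by titrating against a known amount of target well above the Kd. If it won't survive freezing, make those measurements on each morning's preparation.

Next comes loss to tubes and chamber walls, which can be severe at 1 nM. Dilute immediately before use in low-binding tubes with 0.1 mg/mL BSA and 0.01% Tween-20, and flush several chamber volumes through. Background fluorescence in your existing movies gives a rough check on delivery, provided free dye was removed. After that, check detection, since changes in focus, power or threshold alter how many brief visits you count.

To separate these, run three independent dilutions of one preparation on one slide. Agreement points to the daily preparation, while scatter points to handling or imaging. If a single batch still varies between days, check temperature and slide quality. For the final number, use the slope of arrival rate against three or four concentrations.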